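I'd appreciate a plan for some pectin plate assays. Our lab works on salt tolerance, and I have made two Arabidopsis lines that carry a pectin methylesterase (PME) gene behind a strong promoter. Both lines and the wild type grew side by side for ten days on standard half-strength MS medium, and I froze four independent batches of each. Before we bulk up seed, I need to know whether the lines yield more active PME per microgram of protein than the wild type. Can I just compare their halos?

Yes, compare the extracts on identical plates. That comparison misleads when a treatment such as salt acts through the enzyme's surroundings, because extraction replaces those surroundings and erases the difference. Your plants all grew on the same medium, and your construct is meant to change how much enzyme they make. A difference in amount travels with the extract, so the ordinary assay answers your question.

1. Grind each batch separately and extract it in the cold, using the same buffer containing 500 mM KCl and the same ratio of buffer to tissue. The high ionic strength releases PME from the wall.
2. Clear the extracts by centrifugation and measure their protein. Dilute them to one concentration with extraction buffer, so that every well receives the same amount of potassium.
3. Pour plates of even depth from one mixture of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Punch wells of equal size.
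4. Load 5 µg protein per well, placing all three genotypes and a boiled extract on every plate. Add a dilution series of one transgenic extract to show how halo area depends on enzyme amount.
5. Incubate overnight at 37°C, stain with ruthenium red, rinse, and photograph the plates beside a ruler.
6. Measure halo areas with one threshold and convert them to relative activity using the dilution series. Extend the series and repeat if any samples fall outside it.
7. Average any duplicate wells and compare each line with the wild type, treating the four batches as your replicates.

A line with consistently larger halos has more extractable PME activity and is worth bulking up. If a line matches the wild type, check whether its transgene is expressed before investing more in it.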